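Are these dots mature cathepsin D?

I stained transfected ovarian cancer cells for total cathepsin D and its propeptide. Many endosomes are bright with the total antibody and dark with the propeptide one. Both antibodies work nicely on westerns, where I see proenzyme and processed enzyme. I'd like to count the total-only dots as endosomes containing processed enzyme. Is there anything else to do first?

Your propeptide antibody proved itself on denatured protein. Inside fixed endosomes, its epitope might be covered, making proenzyme look processed. Find cells with proenzyme but no detectable processed bands on a reducing blot, then stain and image them identically. If total-only dots persist, or you have no such cells, leave the form unassigned, since it could be processed enzyme, masked proenzyme or both. If the dots appear only with processing, confirm by blotting isolated endosomes. Evidence for masking is indirect, but this control tests whether your count means what you intend.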